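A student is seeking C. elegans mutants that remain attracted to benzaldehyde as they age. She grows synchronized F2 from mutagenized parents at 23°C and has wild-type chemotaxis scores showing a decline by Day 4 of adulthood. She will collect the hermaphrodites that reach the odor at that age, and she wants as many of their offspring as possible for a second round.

Day 4 hermaphrodites have few self-sperm left, and how well they breed with males depends partly on their treatment at the start of adulthood.

**Why might simply adding males fall short?**

It supplies sperm but misses the extra progeny that an early, temporary dose of FUdR can provide. The drug prevents hatching during treatment, yet a single day's exposure can leave animals more fertile when mated later.

**What schedule should she follow?**

She should give 25 µM FUdR between 48 and 72 hours after preparing eggs, then wash the worms onto drug-free plates with food. At 144 hours she selects without azide and mates the pooled responders to unmutagenized Day 1 males. Their F2 receive the same treatment.

**How can she tell whether it helps?**

Because the supporting evidence is sparse, she should first test four wild-type groups: pulse only, males only, both, and neither. Viable offspring per hermaphrodite from Day 4 onward, and the fraction leaving any, show the gain and how many responders she must collect.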